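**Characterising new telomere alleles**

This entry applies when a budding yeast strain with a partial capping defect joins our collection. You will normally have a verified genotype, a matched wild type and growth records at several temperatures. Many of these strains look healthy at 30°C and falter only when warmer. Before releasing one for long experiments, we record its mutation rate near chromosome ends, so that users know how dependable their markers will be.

1. **Allow for effects far inward, even with normal growth.** A minority of cells can carry hypermutable single-stranded DNA beyond 70 kb. The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions exposing the site and h is its relative mutability when exposed. Rare exposure therefore matters. Expect around sevenfold at 30 kb, fourfold at 50 kb, twofold at 70 kb and no increase by 90 kb.

2. **Score Ddc1 foci.** They reveal uncapping that growth records conceal.

3. **Delete native CAN1 and insert it at several distances, including one beyond 90 kb.** This is the crucial step. Our expectations rest on one allele and arm, so each new allele, arm or temperature needs calibration. Bulk physical assays can miss rare, long tracts.

4. **Keep stocks at 23°C, grow test cultures at the semi-permissive temperature, and select at 23°C.** This confines uncapping to the test period. Fully permissive growth should give no increase.

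5. **Use at least twelve cultures per strain.** Counts fluctuate widely, so add more for effects of twofold or less. Solve μ = f/ln(Nμ) for rate μ, given mutant frequency f and final cell number N. Compare medians with 95% confidence intervals.

6. **Link ADE2 to reporters beyond the last essential gene.** Arm loss also produces resistance there. On low adenine, white resistant colonies indicate mutation and red ones indicate loss.

7. **Verify single-strand exposure.** The excess should disappear without REV3. Ultraviolet light at about 45 J/m² should give double mutants in linked reporters specifically in the capping mutant, altered at pyrimidines of the unresected strand.

8. **Search the region for inverted repeats.** Once exposed, they can fold back and cause rearrangements. Flag repeats of about 300 bp even 30 kb apart. Close pairs can react at around 75% identity, but are unlikely to at 65%.

9. **Record the result as reach in survivors.** The assay does not measure typical tract length.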